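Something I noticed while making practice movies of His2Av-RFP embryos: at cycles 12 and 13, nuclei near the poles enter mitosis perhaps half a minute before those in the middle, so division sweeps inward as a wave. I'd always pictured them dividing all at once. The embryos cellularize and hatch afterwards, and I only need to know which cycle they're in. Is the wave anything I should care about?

No, that's normal. The syncytial divisions are only approximately synchronous, and mitosis typically starts near the poles and sweeps towards the middle. The waves become more obvious in the later cycles, so half a minute at cycles 12 and 13 is unremarkable, especially in embryos that go on to hatch.

For staging, just follow the same region in every movie and time each cycle from the same event. Anaphase onset is the easiest to see with His2Av-RFP, and a frame every 20 to 30 seconds is plenty. The surest way to assign cycles is to count backwards from cellularization, which happens in interphase 14, so the last division before it is mitosis 13. If a movie stops earlier, use nuclear density, which doubles each cycle, and compare it with one complete movie taken at the same magnification.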